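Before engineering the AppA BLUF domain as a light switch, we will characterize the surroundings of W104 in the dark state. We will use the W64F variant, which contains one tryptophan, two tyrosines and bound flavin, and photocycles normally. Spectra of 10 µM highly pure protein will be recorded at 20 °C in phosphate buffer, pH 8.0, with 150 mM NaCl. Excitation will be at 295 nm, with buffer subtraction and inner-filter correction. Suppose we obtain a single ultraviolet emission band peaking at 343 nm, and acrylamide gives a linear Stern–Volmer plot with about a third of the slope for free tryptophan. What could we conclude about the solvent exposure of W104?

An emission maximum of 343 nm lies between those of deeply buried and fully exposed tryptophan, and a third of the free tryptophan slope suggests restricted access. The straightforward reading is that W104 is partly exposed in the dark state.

That reading assumes the two tyrosines are invisible at 295 nm, which holds only while they keep their phenolic protons. Can I count on that at pH 8.0? I could for the free amino acid, whose pKa is above 10, but nearby charges and hydrogen bonds can move a pKa considerably. Limited experimental evidence points to values of 7 to 8 in some proteins, and nothing given here lets me calculate them for this one.

The consequence would be serious, because tyrosinate absorbs at 295 nm and fluoresces near 345 nm. It would survive buffer subtraction and merge with tryptophan into a single band. The initial acrylamide slope would be an intensity-weighted average of the emitters, and the plot could easily look straight. Quite different surroundings for W104 could therefore yield these same numbers.

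I would leave the exposure of W104 unassigned, because the band may contain substantial tyrosinate emission. My check would be to replace W104 as well and measure that tryptophan-free protein under identical conditions. Negligible emission would permit ordinary tryptophan analysis, whereas a remaining band would call for 7-azatryptophan at position 104, excited selectively at 310 nm. Interference is only a risk until measured, but I am sure these data cannot exclude it.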